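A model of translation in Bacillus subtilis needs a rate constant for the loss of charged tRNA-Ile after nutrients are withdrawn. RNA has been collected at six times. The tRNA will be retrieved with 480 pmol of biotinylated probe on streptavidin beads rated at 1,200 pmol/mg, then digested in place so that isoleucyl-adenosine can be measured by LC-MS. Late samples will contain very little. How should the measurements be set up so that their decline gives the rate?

Start from what produces a peak. If R is RNA input and q is charged target per unit of RNA, the product in solution is

P = R × q × c × r,

where c is the fraction captured and r is the fraction of that released into the liquid. P tracks q only when the other factors stay steady.

Bead mass affects both fractions. It raises c until the probe is all bound, after which c levels off. In a small digest, however, r can keep falling, perhaps because the enzyme works less well. Doubling an already sufficient pellet can thus remove more than half of P. Giving the weak late samples extra beads would exaggerate the decay rate, and giving extra to all could bury the late points in noise.

The best mass should therefore lie near the point where capacity just covers the probe:

mass ≈ 1.25 × probe ÷ capacity = 1.25 × 480 ÷ 1,200 = 0.5 mg.

This leaves R as the first thing to increase. Raise it equally for all times, since the response may not be linear.

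To keep c steady, hybridize 250 µg of RNA with probe for one hour at 50°C in 500 µl of 2× SSC (pH 4.8), then cool, capture and wash in that buffer. To keep r steady, suspend the beads in 10 µl of buffer, digest for ten minutes at room temperature with 11 µl of RNase A (1.5 U/µl in 200 mM sodium acetate), and quench with 2.2 µl of 50% trichloroacetic acid.

The instrument sees only part of P. Centrifuge, add a fixed amount of internal standard to an aliquot of fixed volume v, and measure the remainder to obtain total volume V. Then

P ∝ (summed 2′ and 3′ areas ÷ standard area) × V/v.

Fit this quantity against time, provided that no-RNase and unrelated-probe controls are blank.

The factor 1.25 is only a lightly tested starting value. Beforehand, assay one preparation in triplicate at 0.25, 0.5 and 1 mg, and adopt the lowest mass that nearly maximizes P.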